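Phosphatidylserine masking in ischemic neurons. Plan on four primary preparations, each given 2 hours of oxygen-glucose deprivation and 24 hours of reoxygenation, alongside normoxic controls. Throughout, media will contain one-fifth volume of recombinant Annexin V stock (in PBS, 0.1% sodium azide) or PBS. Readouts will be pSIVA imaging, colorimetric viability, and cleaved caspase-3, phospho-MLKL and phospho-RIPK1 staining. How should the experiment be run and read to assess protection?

Imagine finishing with healthy PBS controls, clear injury after deprivation, and the wrong verdict on Annexin V. The step those controls miss is the stock's preservative. One-fifth volume of 0.1% azide gives 0.02%, or about 3 mM, for 26 hours. That strongly inhibits cytochrome c oxidase, so treated neurons would remain chemically hypoxic throughout reoxygenation. This is very likely to outweigh any protection, and it would also depress tetrazolium reduction. Normoxic Annexin V wells should reveal toxicity, but you could easily blame the protein.

Could Annexin V itself damage membranes? It binds exposed phosphatidylserine, which healthy neurons display little of, and is generally tolerated in live imaging. Any such injury should be small beside that from azide.

The other trap is that pSIVA is itself an annexin and competes for the same lipid. With a blocking dose present, its signal could fall even while neurons die. Cleaved caspase-3 and the phosphoprotein stains might also fall if ATP depletion diverts cells into unregulated necrosis, completing a false picture of rescue.

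As written, expect worse viability with the Annexin V stock, possibly alongside reassuring markers. Use azide-free protein, or dialyse or desalt it, and use the matching final buffer as vehicle. Concentrate it to reduce the added volume, and keep calcium near 1.8 mM for binding. Run protein and vehicle under both normoxia and deprivation. Read reduced pSIVA only as evidence of masking, and claim protection if viability and counts of intact, propidium-negative neurons improve, with the death pathway stains as supporting evidence.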